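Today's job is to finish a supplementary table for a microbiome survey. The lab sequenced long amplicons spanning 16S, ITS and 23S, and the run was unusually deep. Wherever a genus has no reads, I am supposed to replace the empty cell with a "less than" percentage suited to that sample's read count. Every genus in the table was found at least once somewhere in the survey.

What would make those entries true? Dividing three by the read count assumes that each organism is recovered about as well as its neighbors. I would have to divide again by its relative recovery, which is unknown and could be nearly nil. With this assay, an empty cell can conceal 10% or more of a community. Extra depth does not settle that, and neither does finding the genus in another column.

So I will enter "ND", list the read counts, and add a footnote saying that undetected genera may still be abundant.

For absences that our conclusions rely on, I will request V3–V4 sequencing of the original extracts, alongside positive controls and extraction blanks. Anything well above the blanks gets corrected to present. Only a second negative earns a "less than" value, taken from the short-read assay's validated limit in percent of 16S copies.

Our kit might behave well, since experience elsewhere is mixed. Running known strains from our habitat through the entire procedure will tell me, though only for those strains.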